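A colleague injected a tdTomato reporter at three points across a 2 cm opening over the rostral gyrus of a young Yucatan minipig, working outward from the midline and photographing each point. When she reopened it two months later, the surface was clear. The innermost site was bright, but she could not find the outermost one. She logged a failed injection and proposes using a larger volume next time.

That conclusion is premature, because the site probably lies under the lateral rim. A growing pig's skull remodels relative to its brain, covering lateral cortex while medial cortex stays exposed. More volume would not fix that. She should trace the photographed vessels to the edge, remove bone laterally, resecure any protective disk, and check for fluorescence there. In the next pig, she should run the row front to back in the medial half, avoiding the sagittal sinus and its veins. No safe margin is established, so she should record distances from the rim at both surgeries.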